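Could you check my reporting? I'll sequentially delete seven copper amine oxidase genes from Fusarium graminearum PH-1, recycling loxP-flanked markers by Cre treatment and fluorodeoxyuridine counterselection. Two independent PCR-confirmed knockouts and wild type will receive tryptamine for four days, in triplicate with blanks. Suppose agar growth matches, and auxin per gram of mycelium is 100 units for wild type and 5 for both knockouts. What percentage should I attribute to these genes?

Repeated transformation and Cre recycling leave several loxP scars and give a strain opportunities to acquire rearrangements or unrelated mutations. For that to mislead you, though, an accidental change would have to remove nearly all auxin production in both independent knockouts while leaving their growth normal. That is unlikely, and the intended deletions offer a direct explanation: copper amine oxidases convert tryptamine to indole-3-acetaldehyde, the precursor of indole-3-acetic acid. Expressing auxin per gram of mycelium also accounts for differences in biomass.

With blank-corrected values, the reduction is (100 − 5)/100, or 95%. You can report: "Deleting the seven copper amine oxidase genes reduced auxin accumulation per gram of mycelium by 95% in two independent mutants, indicating that about 95% of production in four-day, tryptamine-fed cultures depends on these genes collectively." Give the replicate variation alongside it. The figure applies to the genes as a set, and the remaining 5% arises independently of them.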